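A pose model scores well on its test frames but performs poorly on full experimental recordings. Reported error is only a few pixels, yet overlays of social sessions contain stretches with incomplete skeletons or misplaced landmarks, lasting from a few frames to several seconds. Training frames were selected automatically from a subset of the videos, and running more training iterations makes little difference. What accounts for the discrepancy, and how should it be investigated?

The test frames probably underrepresent close interactions. They usually come from the same videos as the training frames, and reported error may exclude missing or low-confidence points. Longer training cannot supply absent examples.

Label about 100 frames from held-out sessions, including the bad stretches, and measure missing points, error and identity swaps separately for touching and separated animals.

Then overlay raw detections, before assembly and tracking. If visible landmarks are missed or misplaced, add 100 to 200 similar frames from other sessions and retrain. If detections are good but skeletons are incomplete, fix assembly or tracking. Visually distinct animals can bypass both through a single-animal model with separate landmarks for each individual. If the landmarks are truly hidden, interpolate only gaps of a few frames and score longer ones manually.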